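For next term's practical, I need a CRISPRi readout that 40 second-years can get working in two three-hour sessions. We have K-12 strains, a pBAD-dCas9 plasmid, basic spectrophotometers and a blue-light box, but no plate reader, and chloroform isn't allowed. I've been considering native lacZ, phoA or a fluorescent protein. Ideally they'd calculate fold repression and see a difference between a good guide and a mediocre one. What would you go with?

I'd use native lacZ with a detergent-based ONPG assay, which gives real numbers on basic spectrophotometers. Fluorescence on the box is only semiquantitative, and phoA needs phosphate starvation. Choose a Lac-positive strain such as MG1655 (DH5α, TOP10 and BW25113 won't work).

1. Beforehand, test non-targeting, strong and mismatched guides, aiming for about threefold repression from the mediocre one. Start without arabinose, since pBAD may leak enough dCas9 and arabinose can lower lacZ expression itself. If the strong guide represses poorly, titrate up from very low doses, checking that the control stays high.
2. In session one, students inoculate LB containing antibiotics and 1 mM IPTG (plus arabinose only if needed), and streak matching X-gal plates as a backup. Staff harvest at mid-log and freeze the pellets.
3. In session two, students resuspend, read OD600, permeabilise with CTAB and deoxycholate, add ONPG, stop with carbonate, spin and read A420. Control Miller units divided by knockdown units gives fold repression.

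Have them time each tube separately, since controls yellow within minutes.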